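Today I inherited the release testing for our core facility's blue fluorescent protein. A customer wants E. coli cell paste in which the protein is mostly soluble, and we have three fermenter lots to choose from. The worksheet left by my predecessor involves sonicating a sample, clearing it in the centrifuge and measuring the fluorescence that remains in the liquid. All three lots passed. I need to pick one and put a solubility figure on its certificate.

I can't certify that number yet, because bright aggregates dispersed by ultrasound would pass as dissolved protein. I'll give unsonicated paste 15 minutes of rocking in mild B-PER detergent, 4 mL per gram, followed by 10 minutes above 20,000 × g. Using equal-volume, blank-corrected fractions, I'll report extraction efficiency as liquid fluorescence over liquid plus pellet fluorescence, and pick the highest lot. An mEGFP sample will verify lysis. Since this rests on hands-on reports that don't all agree, I'll run the old procedure alongside to see whether our protein is affected.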